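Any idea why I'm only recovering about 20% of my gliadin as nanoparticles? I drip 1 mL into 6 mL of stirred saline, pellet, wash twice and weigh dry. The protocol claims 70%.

My best bet is that you're pouring particles away with the supernatants. Small gliadin particles pellet slowly, and water washes remove the salt that helped them settle. Keep all three supernatants and spin them harder, say 20,000 g for 30 minutes. If more pellet appears, lengthen your spins or drop a wash. If they stay hazy, try dialysis instead.

Next, the gliadin may not all be dissolving initially. Crude powder can leave considerable residue in 70% ethanol, and if you remove that, your real input is lower than you weighed. Dry 1 mL of clarified stock and calculate yield from that.

It could also be sticking to the bar and glass as a gummy film, which salt encourages. If you see that, lower the salt or stock concentration, and include any stabiliser the protocol specifies. Alternatively, some may remain dissolved in the roughly 10% ethanol left after mixing. A clear, hard-spun supernatant rich in protein points to this, and evaporating the ethanol before spinning should help.

One batch will separate these if you run a BCA assay on the stock, supernatants and a 70% ethanol rinse of the vessel, using gliadin standards. Pool several batches if you're weighing only a few milligrams, and check whether the published 70% was measured before washing, or actually refers to encapsulation efficiency.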